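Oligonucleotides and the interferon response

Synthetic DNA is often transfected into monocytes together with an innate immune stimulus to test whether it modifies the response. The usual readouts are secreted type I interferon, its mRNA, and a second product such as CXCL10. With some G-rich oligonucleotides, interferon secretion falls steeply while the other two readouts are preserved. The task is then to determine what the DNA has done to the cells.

Preserved CXCL10 can conceal severe stress. Its mRNA can gain ribosomes while global translation collapses and viability declines, so an apparently interferon-specific defect requires a direct test of translation.

Compare the oligonucleotide with an equal mass of a control bearing thymines in place of terminal guanines. Include untreated cells and measure viability. Roughly eight hours after transfection, add 100 µg/ml cycloheximide and sediment cytosolic lysates through 10–50% sucrose. Loss of polysomes in the 254 nm trace indicates shutdown.

Take about four fractions, adding equal foreign RNA before extraction and RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the total. Selective escape sends CXCL10 heavier while IFNB1 shifts lighter.

If gradients are unavailable, a ten-minute pulse of 1 µg/ml puromycin at six hours, immunoblotted against total protein, measures global translation only. Unchanged eIF2α and S6 phosphorylation cannot exclude shutdown.

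Direct evidence comes from THP-1 cells, and whether shutdown causes or follows death is unknown. If translation is intact, investigate secretion, protein stability and assay interference.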